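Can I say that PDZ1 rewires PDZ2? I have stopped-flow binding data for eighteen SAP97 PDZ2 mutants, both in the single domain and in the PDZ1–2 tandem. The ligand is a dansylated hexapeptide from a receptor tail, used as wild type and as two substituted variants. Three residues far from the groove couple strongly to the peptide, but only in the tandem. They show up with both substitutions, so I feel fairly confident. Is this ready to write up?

Best answer: Not yet. Both substitutions share one short, labeled backbone, and distal couplings can recur that way yet vanish with a longer peptide of similar affinity. Extend yours to about fifteen residues of native receptor sequence. In both constructs, repeat the cycles for those three residues and a few near-zero ones. For each peptide, subtract single-domain from tandem coupling, propagating errors. Differences that persist support a role for PDZ1, while those that disappear are specific to the hexapeptide complex. Evidence for this length effect is narrow, so only the measurement will settle your case.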